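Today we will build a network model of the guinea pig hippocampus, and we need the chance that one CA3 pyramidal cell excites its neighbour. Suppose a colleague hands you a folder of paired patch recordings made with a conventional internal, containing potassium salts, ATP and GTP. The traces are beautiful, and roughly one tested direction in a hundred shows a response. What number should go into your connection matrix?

A paired recording counts only the synapses that still transmit after the pipettes have arrived. On their way in, pipettes expel ATP and GTP, which may silence connections while leaving traces beautiful. In rat CA3, 4–5% can look like 1%, although the evidence is limited and other species may differ.

So before entering 0.01, ask your colleague to interleave matched slices with and without both nucleotides, testing about 500 directions each way. Take the ratio of the two detection rates, with intervals clustered by animal. While you wait, run the model across a wide range of probabilities.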